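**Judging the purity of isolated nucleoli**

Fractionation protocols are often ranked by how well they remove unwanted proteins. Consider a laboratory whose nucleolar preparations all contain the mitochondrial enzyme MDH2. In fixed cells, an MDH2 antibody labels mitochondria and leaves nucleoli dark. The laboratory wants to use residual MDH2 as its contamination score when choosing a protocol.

That score presumes that nucleolar MDH2 would have stained. Limited evidence shows that antibodies can miss nuclear bodies while working elsewhere, and staining another nucleolar component checks only penetration.

First express GFP-MDH2, retaining its epitopes but omitting its mitochondrial presequence. Apply the original antibody and protocol, and verify that diffuse fusion stains. For each channel, divide nucleolar by nucleoplasmic intensity after background subtraction. Matching enrichment makes the endogenous negative informative. If only GFP is enriched, or the fusion never enters nucleoli, the images cannot justify the score.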